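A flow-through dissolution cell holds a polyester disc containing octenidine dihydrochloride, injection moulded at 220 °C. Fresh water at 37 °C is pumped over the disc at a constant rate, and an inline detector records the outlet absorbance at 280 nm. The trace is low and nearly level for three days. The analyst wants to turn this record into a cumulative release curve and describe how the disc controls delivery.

Calling this steady, polymer-controlled release could mistake a solubility ceiling for a property of the disc.

At flow Q and outlet concentration C, a mass QC dt leaves in time dt. For measured drug content M, the released fraction is therefore F = (Q/M)∫C dt.

Since C ordinarily cannot exceed the solubility S, it follows that F ≤ QSt/M. A small S forces a shallow curve whatever the polymer does. Crucially, S belongs to the drug after moulding, and heating near 220 °C can leave octenidine poorly water-soluble though active.

A threefold sink margin requires C ≤ S/3. For a peak release rate R, this becomes Q ≥ 3R/S.

To meet it, heat drug as in moulding and measure S at 37 °C in 2 wt% Tween 20. Pump that medium over a fresh disc, adjusting Q accordingly. Use matched standards and a drug-free disc blank, then extract the remainder.

Much greater release than in water implicates the medium, although Tween may also improve wetting and probably exaggerates delivery to tissue. The heating effect is thinly documented, so measure water solubility before and after heating.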